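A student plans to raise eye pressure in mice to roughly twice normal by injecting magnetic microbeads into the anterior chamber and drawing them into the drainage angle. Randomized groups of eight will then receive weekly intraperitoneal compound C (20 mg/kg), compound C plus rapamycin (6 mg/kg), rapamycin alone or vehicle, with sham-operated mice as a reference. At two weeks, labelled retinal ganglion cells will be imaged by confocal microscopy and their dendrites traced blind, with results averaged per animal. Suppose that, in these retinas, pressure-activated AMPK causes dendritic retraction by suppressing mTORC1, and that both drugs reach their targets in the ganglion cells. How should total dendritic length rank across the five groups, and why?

A ganglion cell in a bead-injected eye experiences sustained stress as pressure rises. Under the stated mechanism, its AMPK becomes active, mTORC1 activity falls and its dendrites retract over days. Compound C releases this brake on mTORC1. Rapamycin inhibits mTORC1 directly, downstream of AMPK, so a cell receiving both drugs gains little from having AMPK blocked.

The cell could also experience a different pressure because of treatment, since both pathways operate in the tissues that produce and drain aqueous humour. To mimic substantial rescue, however, compound C would have to remove a sizeable share of an elevation of roughly 10 mm Hg, and rapamycin would have to restore it. With the angle physically obstructed by beads, small shifts are much more plausible than that combination. Routine tonometry in every group would confirm comparable injury.

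Weekly dosing also means that the cell probably experiences intermittent AMPK inhibition, with retraction resuming between doses. This favours partial protection, but would erase the benefit only if inhibition were too brief to matter or the preserved branches were all lost before collection. Both drugs are taken to reach their targets, and arbor length reflects accumulated growth and retraction, so AMPK need not still be inhibited at fixation. Rapamycin's action is relatively long-lived and should cover the periods when compound C is active.

The expected ranking is therefore sham longest, compound C next and possibly approaching sham, and then vehicle, rapamycin alone and compound C plus rapamycin, all similarly short. Rapamycin alone should add little because pressure has already suppressed mTORC1, although both rapamycin groups could fall slightly below vehicle if residual activity supports the arbor. The decisive comparison is compound C against the combination, where loss of protection indicates that the rescue requires mTORC1.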